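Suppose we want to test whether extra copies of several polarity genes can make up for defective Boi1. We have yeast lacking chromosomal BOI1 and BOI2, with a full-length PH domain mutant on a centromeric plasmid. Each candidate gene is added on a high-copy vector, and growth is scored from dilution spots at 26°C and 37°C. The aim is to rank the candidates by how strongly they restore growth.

Growth requires enough functional Boi1 at the membrane, which plausibly depends on both domain strength and lipid supply. Heat weakens the mutant domain but may also raise PI(4,5)P2. Opposing effects can put the growth minimum at an intermediate temperature, and such mutants can indeed fail at 35°C yet grow at 37°C, although the mechanism is unproven.

Rescue equals growth with the candidate minus growth with empty vector, so a recovering control erases the signal. Therefore, profile that control at 26°C, 33°C, 35°C and 37°C, and rank candidates where it fails, probably 35°C. Keep the centromeric construct, since these alleles were never recovered by integration.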